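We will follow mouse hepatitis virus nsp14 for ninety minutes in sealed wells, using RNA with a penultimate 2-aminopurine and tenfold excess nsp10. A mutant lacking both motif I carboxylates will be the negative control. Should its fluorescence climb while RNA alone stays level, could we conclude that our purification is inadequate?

Review: Evaporation would affect the RNA-only wells too, so it would not explain that result. My concern is that the control is declared inactive from its sequence. A damaged catalyst may still work slowly, and a long incubation lets its product accumulate. Ninety minutes with abundant nsp10 could expose such activity, leading you to discard clean protein.

The evidence is mixed. Your mutant can read flat by FRET. Its SARS-CoV-2 counterpart, D90A/E92A, can also appear dead by FRET or gel, yet can give an nsp10-dependent lag and slow rise with your reporter. The disagreement is unexplained, so measure before assigning blame.

Purify the subunits separately. At matched concentrations, assay nsp10 alone, each nsp14 variant alone, and each mixture, taking RNA without enzyme as zero. Comparable activity from one component suggests contamination. Activity only on mixing supports intrinsic catalysis, although wild-type carryover remains possible. Check the same preparation on a gel, and report activity as detected or not detected, with your conditions and detection limit.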